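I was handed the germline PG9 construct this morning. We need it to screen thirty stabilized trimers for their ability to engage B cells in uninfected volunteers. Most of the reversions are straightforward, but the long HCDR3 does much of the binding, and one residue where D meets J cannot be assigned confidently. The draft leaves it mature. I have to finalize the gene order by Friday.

What I need is the residue that volunteers commonly carry, which one donor's ancestry cannot tell me. Leaving it mature could exaggerate binding. I'll search several unexposed people's repertoires for long HCDR3s with the same D-J junction and spacing, making this position a wildcard. Counting each clonotype once per donor, I'll take the most frequent amino acid, even if binding suffers. For PG9 that is tyrosine, which is neither the mature nor the D-encoded residue. I'll confirm that it holds across our donors, remembering that a benefit for human priming remains unproven.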